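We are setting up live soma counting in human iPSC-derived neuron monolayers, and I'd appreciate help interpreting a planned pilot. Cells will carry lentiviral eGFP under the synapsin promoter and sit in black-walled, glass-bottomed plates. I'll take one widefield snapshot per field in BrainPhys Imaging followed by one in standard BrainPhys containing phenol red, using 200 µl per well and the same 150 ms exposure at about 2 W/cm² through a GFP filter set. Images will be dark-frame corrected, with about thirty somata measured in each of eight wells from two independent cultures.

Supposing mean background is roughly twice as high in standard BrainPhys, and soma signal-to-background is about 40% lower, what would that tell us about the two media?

The natural reading is that standard BrainPhys adds background fluorescence in the GFP channel, so the same somata stand out less well. Your two numbers fit that explanation. If a soma's own fluorescence stays about the same while the background doubles, the ratio falls by up to half, depending on whether you subtract local background from the signal first. A 40% drop is in that range.

Because standard medium always comes second, I did wonder whether the first exposure could bleach enough eGFP to mimic this. But 150 ms at 2 W/cm² delivers only 0.3 J/cm². At that intensity, eGFP takes roughly tens of seconds to minutes of continuous illumination to lose half its brightness, so one snapshot should cost around 1% or less. Even several seconds of focusing would leave you well short of a 40% loss. Bleaching also cannot explain a doubling of background, since it removes fluorescence. The fixed order is therefore no reason to doubt a difference this large.

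With volume and exposure matched and the camera offset removed, the medium is the explanation that holds. The comparison is between complete formulations, so the difference belongs to the recipe as a whole, including fluorescent components such as riboflavin as well as phenol red. Report the paired change for each well, averaging its thirty somata, and show the two cultures separately.

You could conclude that, under your widefield GFP conditions, BrainPhys Imaging gives about half the background and roughly 1.7 times the soma signal-to-background of standard BrainPhys. That should help most with dim, weakly expressing neurons near your detection threshold, and it makes BrainPhys Imaging the better choice for your live counts.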